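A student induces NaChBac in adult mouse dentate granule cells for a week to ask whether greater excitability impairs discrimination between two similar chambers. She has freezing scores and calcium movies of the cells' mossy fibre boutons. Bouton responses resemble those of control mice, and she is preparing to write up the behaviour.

**1. What do the movies establish about firing?**

They establish little. With prolonged channel expression, calcium signals in axons and dendrites can recover even though the cells barely spike. Slow depolarisations and local compensation probably sustain the influx. The evidence comes from fly Kenyon cells, and NaChBac does excite some other neurons, so her cells could have gone either way.

**2. Which measurement would settle the matter?**

She should make somatic whole-cell recordings after the same week of induction, from about ten cells per group, with identically treated controls lacking NaChBac. She should apply one-second current steps over a range that reliably fires controls, then plot spike rate against current. Only fast, narrow events count, with plateaus longer than 100 ms scored separately. A curve above the controls supports her premise. A curve below them means she cannot blame hyperexcitability for the freezing scores.

**3. What if she has no access to patching?**

She should image granule cell somata and average ΔF/F over all of them without thresholding. Somatic responses are indirect, but can stay reduced when boutons have recovered.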